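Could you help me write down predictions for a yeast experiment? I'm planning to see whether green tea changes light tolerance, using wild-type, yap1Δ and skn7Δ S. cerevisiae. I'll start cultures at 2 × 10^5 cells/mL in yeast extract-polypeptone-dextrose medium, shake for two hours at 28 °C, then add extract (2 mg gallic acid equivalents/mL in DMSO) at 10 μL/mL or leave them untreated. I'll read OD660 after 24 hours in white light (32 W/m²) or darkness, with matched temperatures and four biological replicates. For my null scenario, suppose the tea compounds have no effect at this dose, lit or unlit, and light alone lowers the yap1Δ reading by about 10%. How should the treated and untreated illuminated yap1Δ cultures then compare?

A yap1Δ cell spends its first two hours resuming growth in rich medium. If treated, it then meets about 20 μg/mL gallic acid equivalents and 1% DMSO, roughly 140 mM. Under the stated null the tea compounds do nothing, so the solvent is the only effective difference from the untreated culture.

DMSO could burden a mutant with weak antioxidant defences. However, substantial growth inhibition in yeast generally takes several percent, and 1% in rich medium is usually well tolerated. It could also protect the cell by scavenging hydroxyl radicals. To erase the 10% deficit, though, it would have to intercept most of the growth-limiting damage. Visible light acts largely through flavins and porphyrins, producing peroxide, superoxide and singlet oxygen, which DMSO removes poorly. A slight shift in either direction is possible, but neither mechanism is likely to rival the light effect.

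The cell's state at measurement also matters. Doubling roughly every 90 to 120 minutes, the culture completes the nine or ten divisions needed to approach glucose exhaustion in about 14 to 20 hours. By the reading it has probably slowed, giving slightly delayed cultures time to catch up. The 10% deficit may therefore understate an earlier growth delay, but the same compression would make a small solvent effect still harder to see.

The null prediction is that treated and untreated illuminated yap1Δ cultures will have approximately equal OD660 readings, both about 90% of their dark counterparts, for a treated-to-untreated ratio near 1.0. Including 1% DMSO controls in light and darkness would help attribute any difference that does appear, but the solvent gives no good reason to predict one.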